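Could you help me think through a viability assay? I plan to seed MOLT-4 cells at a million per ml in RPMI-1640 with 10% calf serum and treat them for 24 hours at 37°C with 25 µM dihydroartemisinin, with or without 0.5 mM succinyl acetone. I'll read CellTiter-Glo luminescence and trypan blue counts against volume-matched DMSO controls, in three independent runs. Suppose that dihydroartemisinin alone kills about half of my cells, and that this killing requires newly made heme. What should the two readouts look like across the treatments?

Succinyl acetone blocks ALA dehydratase, so it stops new heme synthesis while leaving existing heme in place. That could matter for CellTiter-Glo, because respiration needs heme and the assay measures ATP. However, existing cytochromes turn over slowly, the cells will divide about once at most in 24 hours, and glycolysis in RPMI can support their ATP. Any effect should be modest. Meanwhile, 0.5 mM is ample to inhibit the enzyme and cut off the newly made heme on which you suppose the killing depends.

You should therefore see rescue in both readouts. The DMSO controls define 100% luminescence and live cell number, with few blue cells. Succinyl acetone alone should stay close to those values, perhaps with slightly slower growth. Dihydroartemisinin alone should give roughly half the luminescence and half the live count, with a clear rise in blue cells and debris. The combination should bring luminescence and live counts back close to those for succinyl acetone alone, with the blue fraction near baseline.

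The two measurements may not match exactly with dihydroartemisinin alone. ATP can fall before membranes become permeable, and growth arrest lowers total ATP without producing blue cells, so luminescence may drop further than percentage viability does. Compare it with absolute live counts, and express the combination relative to succinyl acetone alone. Across your three runs, the expected pattern is about 50% survival without the inhibitor and most or all of that loss prevented with it.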